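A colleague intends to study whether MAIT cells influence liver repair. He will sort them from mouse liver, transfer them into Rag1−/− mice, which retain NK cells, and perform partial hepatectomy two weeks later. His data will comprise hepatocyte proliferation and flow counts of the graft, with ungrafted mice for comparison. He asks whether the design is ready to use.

Purity at sorting does not fix purity after expansion. With lung MAIT cells in Rag2−/−γC−/− hosts, conventional T cells rise from below 1% to nearly a tenth within two weeks. Similar outgrowth here would confound any effect on repair.

In that lung-derived graft, 0.1 mg each of anti-CD4 and anti-CD8, given intraperitoneally on day 2 and day 5 or 6, makes conventional cells undetectable. Eventual MAIT frequency changes little, and CD4+, CD8+ and double-negative subsets are all still found.

Preservation isn't established for liver cells or hosts with NK cells, so he should test that course first. He should split one sort between treated and untreated Rag1−/− mice, then count tetramer-negative T cells and each MAIT subset at two weeks. He needs absolute numbers, and should exclude antibody masking if coreceptor staining disappears. Hepatocyte proliferation also needs an antibody-only control.

Persistent contaminants call for better sorting or depletion, and any subset loss should be reported. Once the pilot shows a clean graft, he should proceed with treatment and analyse all three subsets.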